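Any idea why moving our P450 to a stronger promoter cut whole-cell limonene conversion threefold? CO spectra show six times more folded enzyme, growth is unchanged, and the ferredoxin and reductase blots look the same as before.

Most likely the P450 now outnumbers its redox partners too heavily. Ferredoxin has to shuttle between reductase and P450 twice per turnover, and you have a sixth as much per enzyme. Excess P450 can sequester it, while enzyme waiting for its second electron decays and releases superoxide. That can lower total conversion even though the extra protein is properly folded.

The quickest test is to turn expression down with an inducer series, or two intermediate promoters, measuring conversion and CO spectra for each. A peak at lower P450 content supports this and gives you a working strain. To confirm, add ferredoxin to lysate from the strong promoter strain with excess NAD(P)H and look for recovery.

To make use of the extra enzyme, raise ferredoxin with a stronger ribosome binding site or second gene copy, then reductase if needed. Otherwise, the old promoter is a perfectly good solution.

If the new strain's lysate already matches or beats the old one without extra ferredoxin, suspect cofactor supply in the cells, and try resting cells with glucose or glycerol. Compare early rates in sealed vessels, since limonene evaporates readily, and check the GC traces for overoxidation products if you score conversion by product alone.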